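A biochemist naturally assumes that a soluble protein with a histidine tag will stick to nickel resin. Some fusions with positively charged peptides largely fail to do so until incubated with mild detergent, possibly because their tags are obscured. More generally, capture requires an accessible site, and conditions that expose it in one variant may not do so in another.

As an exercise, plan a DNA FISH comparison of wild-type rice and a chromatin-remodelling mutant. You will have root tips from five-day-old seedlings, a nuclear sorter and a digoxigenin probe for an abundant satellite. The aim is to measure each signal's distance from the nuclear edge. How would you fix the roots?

The solution starts from the fact that the genotypes may package the same target differently. The satellite is our tag and the probe our resin, while fixation could seal the site away. If that happened chiefly in strongly altered nuclei, scoring the visible spots would make the mutant look too normal.

For rice this is a possibility to test. In Marchantia lacking the lamin-like protein NMCP, however, fixation suitable for wild type can extinguish even an abundant repeat's signal, for reasons still unproven. The remedy there is no detergent treatment, but a reduction to 0.1% formaldehyde.

Accordingly, fix both rice genotypes at 0.1%, 0.3% and 1%, each for thirty minutes under vacuum at one temperature. Count the proportion of intact nuclei showing signal. Use a single concentration that makes this proportion high and similar in both while preserving the wild-type pattern, and report the proportions beside your distances.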